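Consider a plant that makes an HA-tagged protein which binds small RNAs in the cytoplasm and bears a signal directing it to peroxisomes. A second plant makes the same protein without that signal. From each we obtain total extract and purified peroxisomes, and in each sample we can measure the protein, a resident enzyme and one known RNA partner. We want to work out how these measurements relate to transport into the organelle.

A simple bookkeeping model shows which measurement to trust.

1. Let the fusion enter at rate J and disappear from the organelle with rate constant k. Its amount P follows dP/dt = J − kP and settles at P = J/k. A faint band can therefore mean either slow entry or fast loss.

2. HA fusions can be scarce inside despite efficient delivery. Degradation or export could explain this, although neither is established and few proteins have been examined. If the whole protein is lost, an antibody against the protein itself will also give little signal.

3. Total extract includes fusion outside peroxisomes. Its band can stay strong however small P becomes.

4. Suppose each entering molecule leaves behind, on average, f molecules of RNA, which are lost with rate constant q. Then dR/dt = fJ − qR, and R settles at fJ/q. This does not contain k. RNA that survives and stays enclosed can accumulate while its carrier disappears.

5. Measured RNA also includes contamination and scales with organelle yield. Purify both lines in parallel, confirm comparable marker recovery, and check that both total extracts contain the RNA. The line without the signal then supplies the background.

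6. The test follows directly. Accept import when the known RNA appears in peroxisomes only with the targeting signal, across biological replicates, even if the fusion band is absent. If neither is detected, import is unproven.

7. A band scales with the amount loaded times the protein's share of the sample. The marker's share is large and the fusion's may be tiny. Blot them separately, use a loading series to choose a larger peroxisomal load for the fusion, and report both amounts.

Because f and q are unknown, the RNA signal gives neither binding affinity nor the fraction of fusion imported. Each new fusion needs its own test.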